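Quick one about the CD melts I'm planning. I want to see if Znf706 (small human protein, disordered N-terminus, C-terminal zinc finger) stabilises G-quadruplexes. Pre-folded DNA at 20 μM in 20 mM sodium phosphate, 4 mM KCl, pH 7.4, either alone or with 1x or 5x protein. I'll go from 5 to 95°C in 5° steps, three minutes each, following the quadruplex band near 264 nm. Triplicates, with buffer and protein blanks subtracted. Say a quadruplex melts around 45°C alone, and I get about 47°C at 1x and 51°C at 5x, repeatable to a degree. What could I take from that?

The signal near 264 nm comes from stacked guanines and falls as the quadruplex unfolds. Protein CD lies mainly below 250 nm, and its small contribution here is removed by the blank. The midpoint should therefore follow the DNA, provided the curve has clear folded and unfolded baselines.

During heating, the protein could unfold or let go before the DNA melts. However, zinc-bound fingers are often stable at 45–51°C, and the disordered region has no fold to lose. Any loss of binding would chiefly shrink the shift, and protein that had already left could not raise the midpoint. Aggregation could remove DNA from the beam, but that would usually resemble earlier melting and disturb the detector voltage.

Potassium is the other route to a higher midpoint, since at 4 mM a few extra millimolar could shift it by several degrees. That would require protein added from a saltier stock, so it does not apply if all components are in the stated buffer. At the final fit, 5° spacing still permits interpolation to about a degree, and the shared heating schedule makes thermal lag largely common to all samples.

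The reasonable reading is that Znf706 modestly stabilises this quadruplex in a concentration-dependent way, consistent with preferential binding to folded over unfolded DNA. The 6°C shift at fivefold protein is convincing, while the 2°C shift at equimolar protein is suggestive alone and fits the trend. These are apparent melting temperatures under these conditions and do not by themselves give an affinity or stoichiometry.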